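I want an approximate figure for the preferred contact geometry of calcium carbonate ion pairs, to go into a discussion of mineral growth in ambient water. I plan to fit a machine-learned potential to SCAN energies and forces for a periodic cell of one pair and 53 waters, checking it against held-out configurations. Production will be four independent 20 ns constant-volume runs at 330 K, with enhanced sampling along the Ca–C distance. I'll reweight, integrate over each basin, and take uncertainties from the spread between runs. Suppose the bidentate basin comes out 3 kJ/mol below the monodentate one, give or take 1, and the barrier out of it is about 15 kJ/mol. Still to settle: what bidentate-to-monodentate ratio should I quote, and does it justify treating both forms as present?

What I am measuring is the reweighted time spent in two ranges of Ca–C distance. Bidentate binding holds the carbon roughly half an ångström closer than monodentate binding, so the coordinate should separate them. Since I integrate over the basins, their widths are already included. At 330 K, RT is 2.74 kJ/mol, so 3 kJ/mol gives a ratio of about 3, and the uncertainty spans roughly 2 to 4.

Could poor sampling manufacture the second population? If monodentate binding were not a real state, I would see a shoulder or a negligible weight after removing the bias. Instead, I have a basin with a return barrier of around 12 kJ/mol. A 15 kJ/mol barrier is only about 5.5 RT, so biased 20 ns runs should cross it many times, and their agreement supports that.

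I also wonder whether 330 K represents ambient water. Holding the gap fixed and cooling to 300 K gives a ratio of 3.3. An entropy difference of roughly 10–30 J/mol/K would move the gap by only 0.3–0.9 kJ/mol. Besides, SCAN water is overstructured, and running it about 30 K warm is a usual way to approximate room-temperature behaviour.

My error bar does leave out the functional's error, which held-out SCAN data cannot reveal. A couple of kJ/mol would alter the ratio noticeably, but pushing monodentate down to 1% would take about 10 kJ/mol more. That seems unlikely for two such similar contact structures.

I would quote about 3:1 bidentate to monodentate, or roughly 75% and 25% of contact pairs, with a sampling range of 2:1 to 4:1, labelled as a SCAN estimate at 330 K. That justifies treating both forms as present and rapidly interconverting, with bidentate modestly preferred.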